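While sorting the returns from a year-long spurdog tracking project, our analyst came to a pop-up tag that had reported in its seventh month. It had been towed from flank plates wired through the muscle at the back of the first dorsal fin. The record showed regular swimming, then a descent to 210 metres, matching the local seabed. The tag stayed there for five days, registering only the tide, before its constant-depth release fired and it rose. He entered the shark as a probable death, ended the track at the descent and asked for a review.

An early report at this stage deserves a look at the attachment. When both wires sit in the thin muscle toward the rear of the fin, they can cut slowly outward until the harness comes free, often after six or seven months. That is the reason to route the front wire through the cartilage at the base of the first dorsal spine when a full year is needed. A tag shed in that way goes from ordinary swimming straight to the surface, carrying its plates with it, and any constant-depth period is spent afloat.

This tag instead spent five days on the seabed and rose only when its release fired. It is buoyant, so something was still holding it down until then. That fits an intact attachment on a motionless shark, and wire loss does not explain the ending.

The analyst's reading is right. He should keep the entry as a probable death, date it to the final descent and leave the stationary days out of the movement analysis. The word "probable" should stay, because depth is indirect evidence of death.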